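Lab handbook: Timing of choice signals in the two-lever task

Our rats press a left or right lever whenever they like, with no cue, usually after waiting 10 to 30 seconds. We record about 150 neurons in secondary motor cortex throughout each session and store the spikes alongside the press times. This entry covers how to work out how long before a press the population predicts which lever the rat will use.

1. Cut past-only windows every 100 ms throughout every wait. Aligning to presses discards occasions when the same activity led nowhere. Slow activity then yields a long accuracy ramp even if it forecasts nothing.

2. Label windows with the next lever, and with left, right or nothing within 0.5, 2 and 5 seconds. Keep natural frequencies. Never regroup by time until the press, because that restores the bias.

3. On held-out blocks, measure the log-loss reduction over a model without spikes, scoring lever and timing separately. Claim only horizons that show a gain, since these are true forecasts.

4. Estimate the relaxation time, which can set a ramp's length. Cluster activity into states, fit transitions at step Δt, and compute τ = −Δt/ln|λ|, where λ is the transition matrix's second-largest eigenvalue by magnitude.

5. Before interpreting a press-aligned curve, simulate those transitions, releasing presses from lever-associated states through an independent random gate matched to the real press rate. Decode identically. A matching ramp means yours is no evidence of early commitment. Shuffling labels cannot test this, because the selected epochs really differ.

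These steps rest on simple models and are unvalidated on recordings, so check that conclusions hold across state counts.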